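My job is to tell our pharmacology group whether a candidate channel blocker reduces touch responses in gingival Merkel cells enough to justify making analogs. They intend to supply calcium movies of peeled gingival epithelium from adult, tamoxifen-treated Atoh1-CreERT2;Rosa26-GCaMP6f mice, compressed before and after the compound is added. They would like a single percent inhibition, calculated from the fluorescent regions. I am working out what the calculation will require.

The arithmetic is easy: inhibition is 100 × (1 − response after/response before). My difficulty is that, with these mice, roughly nine tenths of the fluorescent area will lack the Merkel marker keratin 8 (K8), and non-Merkel cells respond to compression on their own. A compound that acted only on those cells could look like a hit, while a good Merkel cell blocker could look useless. I cannot count on smaller outlines to save such movies.

So I need the recordings made in VGLUT3-Cre;Rosa26-GCaMP6f tissue. Even there I must keep to clusters, because about three in four scattered gingival cells are K8-negative, although they respond at similar thresholds.

I will request GFP and K8 whole mounts first, score clustered and scattered cells separately, and require about 90% of the clustered ones to be K8-positive. Then I will trace single somata, 9–12 µm across, drop any that never return to baseline, and calculate inhibition cell by cell. My recommendation on analogs will rest on those verified clustered cells.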